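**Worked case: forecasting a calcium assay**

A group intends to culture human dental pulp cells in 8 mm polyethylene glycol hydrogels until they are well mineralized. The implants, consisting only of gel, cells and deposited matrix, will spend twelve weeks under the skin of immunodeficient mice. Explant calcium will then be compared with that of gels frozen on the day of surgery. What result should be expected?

The design has two measurements with a long blind interval between them. Such a pair reports only the net outcome of gain and loss, and turnover may remove an early effect entirely. When a gene needed by mouse sperm precursors is deleted, the deficient cells soon die, so tissue collected late makes the deletion look inefficient.

Here mineral is what may be lost, and no osteoinductive factor is supplied to sustain it. Calcium could finish below its starting value, and the group might wrongly infer that the constructs failed as soon as they were implanted.

That forecast is a suspicion borrowed from a related system with modest evidence. Osteoprogenitor-laden gelatin methacryloyl, implanted without BMP-2, holds visible mineral in weeks 1–3 but resorbs it after about week 5. A different gel and cell type may shift this, so follow a small pilot by weekly CT through week 5, and again at week 12. Calculate mineralized volume times mean mineral density, relative to each implant's baseline. Collect the main explants before this falls substantially, provisionally by week 3. If mineral is needed at twelve weeks, add BMP-2 at implantation and verify persistence.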